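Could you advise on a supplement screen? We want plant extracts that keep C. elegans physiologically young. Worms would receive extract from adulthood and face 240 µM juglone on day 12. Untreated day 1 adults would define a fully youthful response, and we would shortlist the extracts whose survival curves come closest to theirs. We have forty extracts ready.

That scoring rule could shortlist harmful extracts. Untreated day 1 adults can die faster on juglone than day 12 adults, so an extract that weakens old worms might look rejuvenating. Resistance may actually be greatest around day 3.

Before screening, challenge vehicle-treated worms on days 1, 3, 5, 8 and 12, staggered onto a single fresh plate batch. Use 25 µM FUdR from adulthood and score hourly, with three or more biological replicates of twenty per age. This pilot is essential because the reversal has been reported by one lab, and results elsewhere are mixed.

Take the observed peak as your reference. Provided there is a clear decline, score median survival as (treated day 12 − vehicle day 12) ÷ (vehicle peak − vehicle day 12).

Retest hits at several ages, including on paraquat and under heat. Check pumping too, since an extract might alter exposure. Whether uptake explains day 1 sensitivity remains untested, and some early gains appear to be real protection: peroxide resistance can rise even when feeding is impaired.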